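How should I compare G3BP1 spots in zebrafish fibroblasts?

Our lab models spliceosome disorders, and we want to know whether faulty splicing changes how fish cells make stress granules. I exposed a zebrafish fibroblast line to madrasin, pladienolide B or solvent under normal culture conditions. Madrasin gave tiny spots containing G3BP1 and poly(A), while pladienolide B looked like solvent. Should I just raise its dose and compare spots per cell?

Add a stress challenge to every treatment. Run solvent and each compound with and without arsenite (0.25 mM, final 30 min). Splicing inhibition can nearly eliminate canonical granules, but resting cells have almost none anyway, so your pladienolide B may already be working.

Start with 0.5 μM for 6 and 24 h. Measure the fraction of positive cells and granule area, with areas nested within experiments, since granules tend to shrink before they vanish. Support comes mostly from a single human cancer line, so titrate in your fish cells. Confirm any loss with a mechanistically different inhibitor such as isoginkgetin (100 μM, 4 h), an SF3B1 knockdown and a second stressor such as thapsigargin.

Before counting the madrasin spots, find out what they are, because G3BP1, poly(A) and even TIA1 occur in other assemblies. Run arsenite granules alongside these tests:

1. Co-stain for eIF3b, eIF4B and RPS6, assessing each separately with line profiles.
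2. Apply cycloheximide (100 μg/ml, 30 min), which dissolves canonical granules by holding mRNA in polysomes.
3. Pretreat with ISRIB (5 μM, 3 h), and determine the ratio of phosphorylated to total eIF2α.

Madrasin spots characteristically lack those proteins, survive both drugs and arise without a phosphorylation increase. Consider the whole pattern, because some noncanonical granules lack eIF3 or bypass eIF2α. Describe such spots as "stress-like granules", and don't assume that splicing inhibition causes them.

Lastly, test the likely explanation for suppression, a shortage of cytoplasmic mRNA. Check that arsenite still triggers eIF2α phosphorylation, that cytoplasmic FISH signal drops and that washout restores assembly. Label with ethynyluridine, since a transcription block also suppresses granules. Try mRNA transfection, expecting only partial rescue, and include transfected cells without arsenite, because mRNA alone can induce granules in up to half of otherwise untreated cells.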